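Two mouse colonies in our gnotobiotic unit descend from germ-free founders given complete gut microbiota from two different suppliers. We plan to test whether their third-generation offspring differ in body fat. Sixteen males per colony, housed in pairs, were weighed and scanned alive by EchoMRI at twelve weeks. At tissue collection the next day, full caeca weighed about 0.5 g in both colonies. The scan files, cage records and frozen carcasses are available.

Most people would start by comparing EchoMRI fat mass between the colonies, and that is the right analysis here. It becomes misleading when groups have very different caecal sizes, as when germ-free mice are compared with conventional ones. The scanner can then count a variable part of the enlarged caecum as fat, and blindly dissected depots are needed. These animals were scanned intact, and both colonies had normal caeca of about 0.5 g. Their germ-free ancestry gives no reason to distrust the readings or thaw the carcasses.

The analysis will proceed as follows.

1. Match each scan to its animal, colony, cage and body weight. Confirm that the instrument passed its routine calibration check and that both colonies were scanned with the same settings.
2. With colony labels hidden, review the records for technical failures. Exclude a scan only for a documented fault, and average any repeat scans of the same mouse.
3. Plot fat mass, lean mass and body weight by colony, showing every animal and marking cage mates.
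4. Take scanned fat in grams as the primary outcome. Fit fat mass = intercept + colony effect, with a random intercept for cage, because cage mates share microbes and surroundings.
5. Add lean mass as a covariate in a second model, to ask whether fat differs between mice of the same size. Check that a common slope is reasonable.
6. Inspect the residuals. If their spread grows with the fitted value, analyse log fat mass and express the effect as a ratio.
7. Report the colony means, the unadjusted and adjusted differences with 95% confidence intervals, the numbers of mice and cages, and any exclusions.

The result will be read as a difference in whole-body fat between these two colonies. A wide interval spanning zero will be described as inconclusive.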